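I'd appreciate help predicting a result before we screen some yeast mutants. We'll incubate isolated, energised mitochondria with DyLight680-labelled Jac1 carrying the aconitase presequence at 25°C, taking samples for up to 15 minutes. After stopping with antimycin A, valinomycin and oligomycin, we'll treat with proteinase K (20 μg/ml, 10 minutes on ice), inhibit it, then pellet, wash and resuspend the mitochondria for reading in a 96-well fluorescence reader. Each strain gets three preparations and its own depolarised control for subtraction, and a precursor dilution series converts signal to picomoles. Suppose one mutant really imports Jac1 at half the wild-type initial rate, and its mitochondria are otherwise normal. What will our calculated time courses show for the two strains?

My first thought is that a plate reader counts all the dye in the pellet, with no gel to identify imported protein. Could surface-bound precursor or digested fragments swamp the difference? Proteinase K releases exposed label, the water-soluble fragments should mostly wash away, and what sticks should be similar in the depolarised control and subtract out. To distort the ratio, the residue would need to be both potential-dependent and comparable to the imported signal, which seems unlikely.

I also wonder whether dye inside mitochondria is as bright as the free precursor standard. Mitochondria absorb and autofluoresce little near 680 nm, and any modest quenching or pellet loss should be shared by both strains, since the mutant is otherwise normal. That could shift the absolute picomoles while leaving the ratio intact.

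Finally, import may slow as precursor or energy declines, so I would fit the early points.

I expect both corrected curves to rise from about zero, with the mutant showing about half the wild-type initial slope in picomoles per minute for equal mitochondrial protein. It will have accumulated about half as much throughout the linear phase, although the gap may narrow towards 15 minutes if the wild type starts to level off.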